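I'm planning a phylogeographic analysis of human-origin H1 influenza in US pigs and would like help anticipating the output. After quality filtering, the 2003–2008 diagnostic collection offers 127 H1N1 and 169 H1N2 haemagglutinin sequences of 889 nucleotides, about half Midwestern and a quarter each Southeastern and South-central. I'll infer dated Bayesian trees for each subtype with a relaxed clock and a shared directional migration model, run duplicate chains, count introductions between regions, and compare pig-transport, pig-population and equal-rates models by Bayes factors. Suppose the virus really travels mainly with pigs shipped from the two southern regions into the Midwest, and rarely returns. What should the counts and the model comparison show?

Discrete phylogeography treats region as a trait that changes along dated branches, so introductions appear as Midwestern lineages nested within southern diversity. Bayes factors then reward the model whose relative rates best match those changes. At roughly three to five substitutions per year across your fragment, there should be useful resolution, and sharing the migration model pools both subtypes' information. Heavier Midwestern sampling tends to favour Midwestern ancestors, which could soften the signal, but roughly 75 sequences per southern region should preserve a strong asymmetry.

Most introductions should therefore run from the Southeast and South-central regions into the Midwest, with few in reverse or between the southern regions. Both subtypes and duplicate chains should agree on direction, although the counts will have broad intervals and will miss unsampled introductions.

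The pig-transport model should rank first and clearly beat equal rates. A population model weighted by destination may come second, because the Midwest holds the most pigs, while one weighted by origin should fit poorly.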